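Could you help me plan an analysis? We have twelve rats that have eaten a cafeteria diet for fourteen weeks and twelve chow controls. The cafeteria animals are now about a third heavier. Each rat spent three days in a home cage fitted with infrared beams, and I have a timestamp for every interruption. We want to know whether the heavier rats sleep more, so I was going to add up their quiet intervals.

Use these files to compare movement, and record EEG/EMG to compare sleep. In obese mice, scoring quiet intervals as sleep can erase a real excess of one to two hours daily. Cutoffs of 20, 30, 40 and 50 seconds all fail, so agreement among them is no reassurance. That evidence comes from male mice of one strain, and your rats need their own check.

1. Total each rat's counts by light phase and in two-hour bins. Report them as locomotor activity, stating that they cannot establish whether sleep differs. Diet can change sleep without a matching change in movement.
2. Record EEG/EMG in both groups, confirming that the cafeteria rats keep gaining weight normally in the recording cages.
3. If you want to use beams for later cohorts, run them simultaneously with EEG. For each rat and phase, calculate bias as beam-scored sleep minus EEG sleep.
4. Subtract mean control bias from mean cafeteria bias. Accept the proxy only if this error is small relative to the expected effect, and test any tuned cutoff on other rats.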